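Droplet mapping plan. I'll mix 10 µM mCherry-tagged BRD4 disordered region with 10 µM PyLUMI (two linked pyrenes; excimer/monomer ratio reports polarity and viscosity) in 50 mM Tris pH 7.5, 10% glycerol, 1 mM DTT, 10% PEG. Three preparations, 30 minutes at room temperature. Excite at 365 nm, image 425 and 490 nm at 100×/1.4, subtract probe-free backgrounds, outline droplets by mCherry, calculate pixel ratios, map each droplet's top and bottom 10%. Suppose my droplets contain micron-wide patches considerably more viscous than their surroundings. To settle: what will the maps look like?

The maps should show micron-wide patches of low excimer/monomer ratio (490/425 nm). Each droplet's bottom 10% of pixels will cluster in the viscous patches, and its top 10% will lie in the more fluid material around them.

Higher viscosity makes the linked pyrenes less likely to meet during the excited lifetime, so excimer emission falls relative to monomer. Lateral resolution is roughly 0.2 µm, comfortably finer than the patches, although light from above and below will soften their contrast.

Could the ratio merely follow brightness? Extra probe or greater droplet thickness scales both channels together and cancels on division. An additive background would spoil that cancellation, but the probe-free subtraction deals with it. Excimer formation is mainly intramolecular, so local probe concentration has little influence. Dim pixels will be noisier, but that produces scattered speckle, which will not resemble continuous areas a micron across.

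I can therefore read the low-ratio clusters as the viscous patches, using the full ratio map to see their extent.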